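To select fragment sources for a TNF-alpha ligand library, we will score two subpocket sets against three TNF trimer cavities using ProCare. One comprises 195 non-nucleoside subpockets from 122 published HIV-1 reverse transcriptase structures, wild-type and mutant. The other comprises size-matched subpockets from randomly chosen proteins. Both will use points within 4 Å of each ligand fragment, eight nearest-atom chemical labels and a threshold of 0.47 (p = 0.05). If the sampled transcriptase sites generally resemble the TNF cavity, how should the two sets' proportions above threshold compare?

The transcriptase set includes mutants, and resistance substitutions such as K103N and Y181C lie at the non-nucleoside site, so they can change local shape and chemical labels. To create a resemblance across the set, however, they would have to be common and consistently move otherwise dissimilar subpockets towards TNF. They typically alter one or two residues, in differing chemical directions, while leaving a largely hydrophobic pocket that still binds the crystallised inhibitor. Some borderline scores may cross 0.47 either way, but that is unlikely to change the overall comparison. A fragment from a matching mutant subpocket is also just as useful for the library.

If the sites generally resemble the TNF cavity, the transcriptase set should therefore have a much larger proportion above threshold. The random set should sit at roughly 5%, or about ten per 195, with its measured rate serving as the baseline for pockets of this size. A clear excess across the three TNF cavities will support using non-nucleoside inhibitor fragments, with wild-type and mutant structures kept together.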